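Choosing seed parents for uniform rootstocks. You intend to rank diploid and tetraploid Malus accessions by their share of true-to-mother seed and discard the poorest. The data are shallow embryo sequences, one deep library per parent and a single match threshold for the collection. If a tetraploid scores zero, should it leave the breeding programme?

First check that the parent itself would pass. Some tetraploid apples produce enough genotyping error at low coverage to make clonal seed look outcrossed, so a useful parent could rank last.

Sequence two replicates of each parent's DNA at 3X alongside her embryos, and score them against her deep library. Where they agree with the collection's other replicates, keep the threshold and the ranking. Where both stay well below, set a separate baseline. That looser threshold may still misclassify seed, so keep the accession, unranked, until flow cytometry or deeper genotyping supports its score.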